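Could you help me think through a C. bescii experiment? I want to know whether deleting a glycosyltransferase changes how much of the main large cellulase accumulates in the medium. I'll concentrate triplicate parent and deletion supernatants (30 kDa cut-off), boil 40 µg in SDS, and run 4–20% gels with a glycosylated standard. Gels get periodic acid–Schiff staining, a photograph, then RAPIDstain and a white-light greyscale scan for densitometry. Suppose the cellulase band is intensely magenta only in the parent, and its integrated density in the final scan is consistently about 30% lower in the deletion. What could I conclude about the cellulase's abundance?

You could not conclude that the deletion strain accumulates less cellulase. The 30% difference could arise with identical amounts of protein, because the final scan measures two stains in the parent band and essentially one in the deletion band.

Periodic acid oxidises the sugars to aldehydes, and Schiff reagent reacts with these to leave a covalently bound magenta product. RAPIDstain then adds Coomassie blue without removing that colour. I would expect the protein bands still to appear in both strains, but a white-light greyscale scan cannot separate blue from magenta. Both absorb light and add to the integrated density.

This matters here because the extra colour lies on exactly the band you are measuring, in only one strain, and pushes in the direction of your result. If equal protein gave 70 units of Coomassie signal in each lane, just 30 units of magenta in the parent would produce the whole difference. That is entirely plausible for an intensely stained band. Agreement among triplicates does not help, since each carries the same bias. A real decrease remains possible, but this scan cannot tell you whether there is one or how large it is.

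Run the same samples on a separate gel with protein stain alone, including a dilution series to establish the linear range. Allow for the less glycosylated cellulase migrating differently. Because loading 40 µg compares its share of the secreted protein, use each concentrate's total protein yield to convert back to amount per culture volume, and relate that to cell density. If a deficit persists, it supports lower accumulation in the medium. For now, the photograph taken before counterstaining supports a loss of detectable glycan from the cellulase in the deletion strain.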